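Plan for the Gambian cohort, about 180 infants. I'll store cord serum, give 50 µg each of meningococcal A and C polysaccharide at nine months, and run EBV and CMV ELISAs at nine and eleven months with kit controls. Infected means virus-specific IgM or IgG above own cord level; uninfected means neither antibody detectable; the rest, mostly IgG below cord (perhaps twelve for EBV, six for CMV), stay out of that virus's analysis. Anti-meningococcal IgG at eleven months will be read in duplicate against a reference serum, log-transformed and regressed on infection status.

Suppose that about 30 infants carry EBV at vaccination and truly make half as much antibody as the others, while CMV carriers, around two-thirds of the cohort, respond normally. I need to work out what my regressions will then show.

Your viral IgG ELISAs respond to maternal and infant antibody alike, so the excluded infants could well be uninfected children with maternal leftovers. Dropping twelve, however, only reduces the EBV comparison group from about 150 to 138. Even if they responded twice or half as well as other uninfected infants, restoring them would shift that group's geometric mean by only about 6%. That cannot create or conceal a halving, and the six CMV exclusions are similarly minor.

The meningococcal ELISA also detects antibody that the vaccine did not induce, which could compress the ratio. Maternal IgG should be largely gone by eleven months, though, and background would have to rival the vaccine response to hide much. Without a true EBV effect, you would expect a ratio near one.

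The two infections may also travel together. Even if all 30 EBV carriers were among the roughly 120 CMV carriers, the crude CMV ratio would fall only to about 0.84. Realistic overlap gives much less, and including both viruses in the model handles it.

Using nine-month status, expect an EBV coefficient near −0.30 in log10 units, a geometric mean ratio of about 0.5, for both A and C. Assuming a standard deviation of 0.4 to 0.5 log10 units, a rough 95% interval is 0.33 to 0.75, so it should be detectable. The CMV coefficient should be near zero. Eleven-month status will give a weaker EBV effect if infants infected after vaccination respond normally, so keep nine-month status primary.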